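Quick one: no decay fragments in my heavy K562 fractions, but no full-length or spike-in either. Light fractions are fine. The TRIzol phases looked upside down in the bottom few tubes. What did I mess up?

Almost certainly, the sucrose made your aqueous phase denser than the organic phase, so it sank and you collected the wrong layer, losing the spike-in too.

1. If you kept the tubes, add RNase-free water and more TRIzol and chloroform, mix and respin. Take the colorless layer, since the pink one is organic wherever it sits.
2. Next time, dilute heavy fractions two- to threefold with water, then use three volumes of TRIzol LS. Precipitate with glycogen.
3. If the volumes get awkward, ethanol precipitate the diluted fractions first and extract the pellets.

Check that spike-in recovery is even across the gradient before concluding anything about decay fragments.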